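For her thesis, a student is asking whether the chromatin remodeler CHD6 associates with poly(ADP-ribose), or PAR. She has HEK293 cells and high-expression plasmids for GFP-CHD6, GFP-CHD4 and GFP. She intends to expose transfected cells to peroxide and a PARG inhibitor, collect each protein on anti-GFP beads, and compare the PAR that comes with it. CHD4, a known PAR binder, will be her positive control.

**1. Why could this design mislead her, and what should she measure first?**

Excess CHD6 strongly suppresses peroxide-induced PAR, probably by altering antioxidant defenses. Little polymer is available to co-precipitate, and inhibiting PARG cannot save what was never synthesized. CHD4 leaves induction intact, so her control could work while CHD6 gives a false negative. She should first compare total PAR for each construct after one hour with 5 µM PARG inhibitor, with and without 1 mM peroxide.

**2. How should she proceed if CHD6 cells make little PAR?**

She should offer the protein ready-made polymer on beads.

- Express the three constructs separately, omitting peroxide.
- Lyse in cold 50 mM Tris pH 7.5, 150 mM NaCl, 0.2 mM EDTA, 1% NP-40 and 1 mM DTT containing protease, PARP and PARG inhibitors. Sonicate briefly and clarify.
- Incubate streptavidin-agarose with 50 µL of 10 µM biotin-PAR or free biotin in PBS for 30 minutes at 4°C. If possible, also prepare biotinylated H3K9me3 peptide beads as a positive control for CHD6.
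- Quench for 15 minutes with 80 µM free biotin, then wash twice.
- Rotate 5 µL of packed beads with 2 mg of extract for two hours at 4°C.
- Wash up to five times in lysis buffer and elute in hot SDS sample buffer.
- Run every input and eluate, and blot for GFP.

**3. What would justify a conclusion?**

Both remodelers should appear on PAR beads and be absent from biotin-only beads, with GFP alone on neither. If CHD4 fails, a blank CHD6 lane is uninterpretable. Capture demonstrates association, but only purified protein can exclude a bridging partner. She can test relevance in cells by laser micro-irradiation, where PAR-dependent recruitment should vanish with PARP inhibition and last longer with PARG inhibition.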